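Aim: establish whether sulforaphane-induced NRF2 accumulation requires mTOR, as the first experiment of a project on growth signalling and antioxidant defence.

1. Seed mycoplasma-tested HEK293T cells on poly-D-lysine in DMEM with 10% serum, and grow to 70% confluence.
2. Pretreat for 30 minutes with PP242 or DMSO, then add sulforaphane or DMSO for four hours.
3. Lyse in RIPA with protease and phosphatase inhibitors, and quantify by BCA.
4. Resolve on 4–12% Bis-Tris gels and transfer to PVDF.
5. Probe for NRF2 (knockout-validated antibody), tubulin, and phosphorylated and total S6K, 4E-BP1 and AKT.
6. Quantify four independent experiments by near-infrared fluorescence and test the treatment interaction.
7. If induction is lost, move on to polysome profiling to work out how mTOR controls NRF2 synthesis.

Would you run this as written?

The NRF2 on your blot will mostly be protein made during the four-hour treatment. Resting cells synthesise it continuously and destroy it within roughly twenty minutes. Sulforaphane disables KEAP1-directed degradation, allowing newly made molecules to accumulate. Anything that slows translation can therefore blunt induction, and PP242 can substantially reduce general cap-dependent translation through 4E-BP1. You could obtain a convincing interaction without any particular connection between mTOR and antioxidant signalling. Tubulin and BCA normalisation would conceal this, because both mainly reflect long-lived protein made before treatment. Polysome profiling might eventually expose the explanation, but it is an expensive way to find out.

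Attributing the effect to mTOR is a separate risk. PP242 can inhibit other kinases, including PKC and JAK family members, at concentrations commonly used in cells. Reduced phosphorylation of S6K, 4E-BP1 and AKT would confirm that mTOR was inhibited, but would not show that this caused the loss of NRF2. That distinction matters when the result will launch a whole project.

I am less concerned about losing NRF2 during sample handling. It accumulates in the nucleus, but RIPA normally extracts it adequately, and protease inhibitors limit degradation after lysis. The knockout-validated antibody addresses its unusual migration and nearby nonspecific bands, while near-infrared detection suits quantification. Sulforaphane may itself alter mTOR signalling, which your sulforaphane-only lanes will reveal. Thirty minutes of pretreatment should also be sufficient for a direct kinase inhibitor.

I would run it with two additions. First, include sulforaphane with a low dose of cycloheximide, titrated by puromycin incorporation to match the fall in overall synthesis caused by PP242. Second, repeat the comparison with a structurally distinct mTOR inhibitor, such as AZD8055. Move to polysome profiling if both inhibitors suppress NRF2 more than the matched translation block does. I am fairly confident that, without these comparisons, lost induction would risk being read as specific regulation when it reflects reduced protein synthesis or another kinase.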